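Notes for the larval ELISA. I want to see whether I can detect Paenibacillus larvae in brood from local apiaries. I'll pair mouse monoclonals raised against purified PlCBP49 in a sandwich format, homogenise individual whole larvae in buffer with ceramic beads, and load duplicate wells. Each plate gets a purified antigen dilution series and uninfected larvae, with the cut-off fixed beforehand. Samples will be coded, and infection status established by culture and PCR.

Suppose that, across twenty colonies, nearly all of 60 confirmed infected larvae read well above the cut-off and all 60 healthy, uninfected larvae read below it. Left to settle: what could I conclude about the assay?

The comparison tests the assay in its intended material, with infection established independently and the cut-off fixed beforehand. The main question is whether something other than Paenibacillus larvae could produce the separation.

Other bacteria make chitin-binding proteins related to PlCBP49, so cross-reaction is possible. A sandwich signal, however, requires the same molecule or complex to bind both monoclonals, which is a demanding condition for a divergent relative. The healthy larvae also carry ordinary hive bacteria and food residues, and none reads positive. To explain the result, a cross-reacting organism would have to be abundant in nearly all infected larvae across the affected colonies while contributing nothing detectable in healthy ones. That is much less likely than detection of the confirmed pathogen, which usually dominates larvae that it kills. Brood with other diseases, such as European foulbrood accompanied by Paenibacillus alvei, remains untested, but this limits the scope of the claim without undermining the comparison.

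Whole-larva homogenate could also mask antigen or generate background. Masking might contribute to the few misses, but strong signals in nearly all infected samples and negative readings in every healthy one show that neither effect is large enough to spoil classification.

The reasonable conclusion is that the ELISA detects P. larvae in individual local larvae and distinguishes infected from healthy brood with high sensitivity and specificity. Sensitivity should be reported as the observed fraction of 60. Specificity was 60 of 60, with a lower 95% confidence limit of roughly 94%, somewhat optimistic because larvae share colonies. These figures apply to the infection stages sampled. Claims about very early infection, spores in honey or discrimination from other brood diseases would need those samples tested.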